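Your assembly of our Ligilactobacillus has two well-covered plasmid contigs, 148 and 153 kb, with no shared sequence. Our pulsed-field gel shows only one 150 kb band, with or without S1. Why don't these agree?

They probably do agree. Molecules of 148 and 153 kb differ by only about 3%, so they would normally run as one band on a broad-range pulsed-field gel.

One may be linear and the other circular. The circle can stay in the untreated well, then land on the linear band once S1 opens it, so both lanes show one band. Linear megaplasmids are known in Ligilactobacillus salivarius. Brightening with S1 hints at this, but also depends on loading. Both could also be linear, or even circular, since some circles band without S1.

The quickest check is in the reads. Look for reads joining each contig's end to its own start, which indicate a circle, or stopping sharply at fixed ends, which suggest a linear molecule.

To demonstrate both at the bench, blot both lanes, including the wells, with a probe unique to each contig. A retained circle's signal moves from the well to the band after S1. If a probe marks the band in both lanes, cut that plasmid once, well away from the contig ends. A circle gives one full-length fragment and a linear molecule two shorter ones, though your probe may detect only one.

Without blotting, choose an enzyme predicted to cut one contig and spare the other. Excise the band from an S1 lane, digest it and rerun it beside an undigested piece. Part should remain at 150 kb and part should drop, and a reciprocal digest should do the same. That is more dependable than resolving a 5 kb difference, although 5 to 15 second pulses for 24 to 30 hours with a light load might split them.

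If the whole band disappears, PCR the plug culture for each contig, in case it has lost one plasmid since sequencing.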